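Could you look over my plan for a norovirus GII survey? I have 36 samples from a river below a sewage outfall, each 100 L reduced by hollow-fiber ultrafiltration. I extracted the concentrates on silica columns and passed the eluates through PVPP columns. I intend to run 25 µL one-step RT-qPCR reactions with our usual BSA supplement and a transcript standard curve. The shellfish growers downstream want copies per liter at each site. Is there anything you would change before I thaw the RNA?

I would add T4 gene 32 protein (gp32) alongside the BSA. Your filter concentrated humic substances with the virus, and enough can pass both columns to give low counts or false negatives. BSA alone may recover a cycle or nothing, whereas gp32 can recover five or more. It binds single-stranded nucleic acids and probably helps reverse transcription.

1. Make the mix with **gp32 at 25 ng/µL and non-acetylated BSA at 400 ng/µL**, both final. For 100 of your reactions, add 6.25 µL of 10 mg/mL gp32 and 50 µL of 20 mg/mL BSA. Start with 5 µL of template, and run the standards in this mix too. Do not substitute betaine or GC-rich enhancers, which can make RNA reactions fail.

2. Check the benefit first, because the evidence is thin, the concentrations are not optimized, and results differ between labs. Spike equal amounts of GII RNA into your most troublesome extracts and into clean water. Run no additive, BSA, gp32, and both, at least in triplicate on one plate. Include unspiked extracts so that you can account for native virus.

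3. Calculate ΔCt as extract Ct minus water Ct. Suppression is roughly (1 + E)^ΔCt, where E is fractional amplification efficiency. At E = 0.95, a five-cycle delay means reading about 28-fold too low. Keep the formulation with the fewest failures and the smallest delay.

4. During the survey, run a spiked reaction for every sample, however clear the water looked. Use the GII assay itself, since a surrogate such as murine norovirus can understate the delay.

5. If a delay still exceeds about two cycles, dilute or repurify that extract and retest. Tenfold dilution costs about 3.3 cycles, which is why the proteins come first.

Report any negative that remains inhibited as inconclusive, so that the growers do not mistake it for clean water.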